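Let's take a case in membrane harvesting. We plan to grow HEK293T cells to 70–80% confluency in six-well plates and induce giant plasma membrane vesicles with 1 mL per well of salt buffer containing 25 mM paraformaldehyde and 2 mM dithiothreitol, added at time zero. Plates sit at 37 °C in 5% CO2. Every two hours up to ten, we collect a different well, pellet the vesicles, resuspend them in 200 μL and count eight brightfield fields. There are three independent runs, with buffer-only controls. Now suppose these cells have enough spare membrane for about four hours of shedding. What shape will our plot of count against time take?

We will see the count rise over the first four hours or so and then level off, with the six-, eight- and ten-hour points lying close to the four-hour value. The buffer-only controls should stay near zero.

The shape follows from how we sample. Each well is harvested only once, so its liquid holds the vesicles that have accumulated since time zero. A ten-hour well contains four hours' worth of vesicles that have then waited another six hours. We are therefore plotting cumulative yield, and the rate of shedding is the slope of the curve. Only if we repeatedly emptied and refilled the same well would the counts fall towards zero when the spare membrane ran out.

We might wonder whether the early vesicles survive the wait. A clear decline would require a substantial fraction to burst, fuse or stick to the plate within those six hours. These vesicles are generally stable in their buffer over such a period, and the fixed cells cannot actively take them back up, so any late drift should be small. Every sample also goes through the same pelleting and resuspension, so handling losses lower the curve without much altering its shape.

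Because cells will not all finish together, we should expect a rounded shoulder, with some scatter between wells. We can harvest at about four to six hours and gain little by waiting longer.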